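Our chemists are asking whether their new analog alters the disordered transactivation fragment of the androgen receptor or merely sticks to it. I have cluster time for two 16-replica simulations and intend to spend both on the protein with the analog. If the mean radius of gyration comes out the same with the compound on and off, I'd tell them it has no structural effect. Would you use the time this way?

Spend one slot on the protein alone, with the same protocol and length. This fragment's compound-off frames are about 1 Å more expanded than a ligand-free run, which makes binding look like compaction. Equal means wouldn't clear your analog either, because compact helical states can gain about 20 percentage points at unchanged mean size. Compare bound, unbound and protein-only radii with blocking errors, then map free energy against radius and helicity. Give the chemists the bound-minus-protein-only differences in both size and compact helical population.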